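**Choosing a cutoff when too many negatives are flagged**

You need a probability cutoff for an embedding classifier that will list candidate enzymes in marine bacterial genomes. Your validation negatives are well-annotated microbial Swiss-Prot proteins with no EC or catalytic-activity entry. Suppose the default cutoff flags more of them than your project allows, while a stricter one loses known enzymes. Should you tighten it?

**Possible cause.** Some flagged proteins may be real enzymes, although inactive relatives could also score highly. Only about 60% of these microbial negatives have evidence for a noncatalytic role, and some have current catalytic annotations. Tuning on the raw rate treats them all as inactive.

**Check.**

1. Hide the scores and retrieve current names, families, EC numbers, reactions, catalytic Gene Ontology terms and cautions for every negative, flagged or not.
2. Screen for noncatalytic subunits, inhibitors and pseudoenzymes before trusting names.
3. Grade explicit catalysis as enzyme, strong indications as likely enzyme, a supported noncatalytic function without catalytic evidence as nonenzyme, and the remainder as uncertain.
4. Restore the scores and compare grade sizes and mean probabilities.
5. At each candidate cutoff, calculate the flagged share before and after omitting both enzyme grades.

**Action.** A material fall means that the rate driving your choice depends on doubtful labels. It does not supply a corrected rate. Hold off tightening until the grading is done, then choose with both shares and the loss of known enzymes in view.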